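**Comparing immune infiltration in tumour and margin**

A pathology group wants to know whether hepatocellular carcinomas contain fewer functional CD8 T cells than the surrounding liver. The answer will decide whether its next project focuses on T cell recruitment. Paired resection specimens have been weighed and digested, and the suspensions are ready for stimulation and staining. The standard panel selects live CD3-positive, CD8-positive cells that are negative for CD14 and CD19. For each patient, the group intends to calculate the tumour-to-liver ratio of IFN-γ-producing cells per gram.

A hasty ratio could make tumours look poorly infiltrated. Some genuine CD8 T cells carry CD14, apparently acquired from myeloid cells, and in liver these are strong cytokine producers. They can be several times commoner in tumours, so losses from excluding them need not cancel.

Give CD14 its own channel. Gate live, single CD3-positive, CD8-positive lymphocytes, and calculate the ratio from all IFN-γ producers, whatever their CD14 staining. Laboratories disagree about this subset's abundance, so also measure its fraction in freshly stained cells from both sites in every patient.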